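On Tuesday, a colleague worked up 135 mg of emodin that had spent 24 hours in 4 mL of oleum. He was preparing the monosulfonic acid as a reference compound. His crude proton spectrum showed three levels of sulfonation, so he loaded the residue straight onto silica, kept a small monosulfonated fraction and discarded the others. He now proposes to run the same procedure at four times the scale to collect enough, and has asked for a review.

The main loss came from purifying too soon. His spectrum caught a mixture that was still reacting. With excess sulfur trioxide removed, the surplus sulfonic acid groups come off emodin, presumably through acid-catalyzed hydrolysis. Arguments from activation and crowding might suggest that only the most labile group would leave unheated, but the di- and trisulfonated products both disappear within about three hours. Essentially one monosulfonic acid remains, so the material he discarded could have become product.

I recommend repeating the original scale as follows.

1. Keep the sulfonation at 8 mL of oleum per mmol for 24 hours at room temperature. Pour carefully onto ice, extract with ethyl acetate, dry and evaporate. Skip any base wash or exhaustive drying, which could slow the conversion.
2. Take a proton spectrum at once, and write down the time since the quench.
3. Stir all of the crude in acetonitrile/hexane at room temperature for about three hours. This is the change that supplies the selectivity.
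4. At one and three hours, examine each liquid layer and any solid, since a compound that moves between phases can seem to have reacted. Calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. Use an internal standard to verify that product is forming. Returning emodin would mean that desulfonation has gone too far.
5. When no polysulfonated signals remain, chromatograph on silica with 10:1 ethyl acetate/ethanol. He can plan on roughly three quarters of the theoretical yield.
6. Look for three aromatic protons and [M−H]⁻ at m/z 349.00, and locate the substituent by two-dimensional NMR.

The separate contributions of solvent, water and acid have not been tested, so his spectra should decide when the stirring ends.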